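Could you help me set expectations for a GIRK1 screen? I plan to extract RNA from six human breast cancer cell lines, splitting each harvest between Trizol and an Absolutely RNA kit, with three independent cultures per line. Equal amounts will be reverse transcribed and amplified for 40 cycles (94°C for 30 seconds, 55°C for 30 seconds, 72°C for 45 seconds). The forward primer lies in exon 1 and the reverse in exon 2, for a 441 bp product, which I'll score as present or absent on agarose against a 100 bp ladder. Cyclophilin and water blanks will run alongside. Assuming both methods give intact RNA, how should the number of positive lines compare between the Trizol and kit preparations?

The number of positive lines should be the same with both methods, and they should be the same lines. Both recover mRNA well, and you are reverse transcribing equal amounts of intact RNA from the same harvests. Trizol preparations can carry more genomic DNA than DNase-treated column preparations, but your primers flank an intron, so a genomic copy would be far too long to give the 441 bp band. After 40 cycles, modest differences in purity or reverse transcription efficiency will rarely change a present-or-absent score. A line right at the detection limit may come and go between replicates with either method. Expect cyclophilin in every sample and empty water lanes.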